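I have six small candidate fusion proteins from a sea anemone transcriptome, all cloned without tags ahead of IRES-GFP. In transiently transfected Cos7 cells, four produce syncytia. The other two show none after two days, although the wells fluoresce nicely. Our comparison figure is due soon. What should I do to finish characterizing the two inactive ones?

Reclone both so that each untagged ORF is alone on its transcript, and let those plasmids decide whether they are inactive. A downstream IRES-GFP can conceal weak fusion despite good fluorescence. Tagging your current plasmids would only add another possible source of failure.

Evidence for this effect is limited, so transfect old and new versions side by side, with empty vector and a known fusogen. Stain nuclei and F-actin at 18 and 48 hours. If only the new version repeatedly fuses cells, describe that protein as fusogenic, with detection depending on the construct.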